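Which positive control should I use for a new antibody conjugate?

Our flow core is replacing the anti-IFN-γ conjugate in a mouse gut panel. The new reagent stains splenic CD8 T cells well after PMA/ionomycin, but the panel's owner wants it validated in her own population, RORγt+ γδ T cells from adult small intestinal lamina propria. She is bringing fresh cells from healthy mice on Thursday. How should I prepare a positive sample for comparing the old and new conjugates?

Give the cells 3 hours with IL-23 before they see PMA, ionomycin or monensin. This population makes almost no IFN-γ with the stimulation you used on spleen, so both conjugates would look blank however good they were.

IL-12 is the tempting supplement, but it reveals fewer producers. It brings out IFN-γ single producers about as well as IL-23 does, while missing many cells that can make IL-17A and IFN-γ together. The likely reason is that these cells gain Tbet while keeping their type 3 program, including the IL-23 receptor.

Work in complete medium at 37°C, with these final concentrations.

1. Add mouse IL-23 at 40 ng/mL and leave for 3 hours without a transport inhibitor.
2. Add PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin (GolgiStop) at 1 µL/mL. Incubate for 3.5 more hours.
3. Alongside, run one well with monensin alone and one with PMA/ionomycin plus monensin.
4. Wash in cold PBS and stain for viability and surface markers. Fix, permeabilize and divide each sample between your conjugates, including RORγt and IL-17A in both mixes.
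5. Add the IFN-γ+IL-17A+ and IFN-γ+IL-17A− counts, divide by the live RORγt+ γδ count and multiply by 100. Subtract the monensin-only percentage, and record both subsets and the stimulus.

You should see clear double producers in the primed sample. If neither conjugate finds any, check IL-23 activity and Tbet expression before blaming the antibodies. Bright IL-17A shows only that the cells were activated. Tbet-deficient cells, if you can get them, make a good biological negative.

The evidence favoring IL-23 over IL-12 is limited, and these doses are workable rather than optimized. A spare well primed with IL-12 at 20 ng/mL on the same schedule will show the difference in your hands.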